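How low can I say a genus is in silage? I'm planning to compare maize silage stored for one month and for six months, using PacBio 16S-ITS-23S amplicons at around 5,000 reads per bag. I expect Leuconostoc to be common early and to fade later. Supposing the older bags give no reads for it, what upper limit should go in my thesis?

In long-amplicon data, a genus can be abundant and still receive zero reads, even when other samples show it clearly. The familiar limit of 3/N, or 0.06% for you, therefore needs more than depth and positive young bags behind it. This rests on very little evidence, and not all labs see the same thing, so find out what happens in yours.

Process duplicate aliquots of a defined community containing Leuconostoc exactly as you will the silage. Map the reads to the members' sequences before and after filtering, and inspect those left unclassified. You want every member at roughly its expected abundance in each aliquot. Correct any loss during processing and repeat. For a genus missing even from the raw reads, use a separate assay that does detect it in the mixture.

Why would a common genus vanish? Nobody knows yet. Failed amplification or misclassification is one guess, and a poor library or filter setting could also be responsible.

Quote 0.06% for the tested strains only after a pass. Failing that, write "not detected by this workflow" until qPCR supplies a limit.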